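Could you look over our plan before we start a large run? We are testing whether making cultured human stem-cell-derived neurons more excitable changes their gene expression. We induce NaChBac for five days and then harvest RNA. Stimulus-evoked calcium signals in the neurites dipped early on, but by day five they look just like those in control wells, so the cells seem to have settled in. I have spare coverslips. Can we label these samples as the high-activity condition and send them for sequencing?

You could end up publishing the expression profile of silenced neurons under a high-activity label. Neurite calcium can regain its usual size after days of NaChBac expression with almost no action potentials behind it. This is established only for fly Kenyon cells, and the channel excites certain other neurons, so let your spare coverslips decide.

On harvest day, patch about ten cell bodies per condition, giving channel-free controls the same inducer. From approximately −60 mV, apply one-second injections starting at −40 pA and rising by 10 pA to +100 pA, or further if controls need it. Graph spike rate against current, inspecting traces so that only quick, narrow spikes enter the count. List depolarisations exceeding 100 ms separately, and check input resistance so that leak is not mistaken for suppression.

Should you lack access to patching, measure evoked somatic ΔF/F and average over all cells without a response cutoff.

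Call the cultures more excitable if they outfire controls at matching currents. If they fire less, change the manipulation and repeat this check before sequencing.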